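Whenever a procedure leaves material behind, and leaves more from some samples than others, differences in recovery become confused with differences in biology.

In a biofilm assay, stain is dissolved out of attached bacteria with ethanol, and the liquid's colour is read. A treated film may keep more of its stain than a control, so a real increase vanishes however closely the replicates agree.

In brain imaging, spoiled frames are dropped before activity is correlated between regions. People lose different numbers of frames, and the correlations can vary with that loss even when the usual head-motion check passes.

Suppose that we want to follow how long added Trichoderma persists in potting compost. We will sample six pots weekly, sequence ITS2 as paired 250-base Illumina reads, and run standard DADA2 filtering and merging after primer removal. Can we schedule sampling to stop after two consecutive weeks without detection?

This rule rests on zeros recorded after a discard step, and selective loss can produce the same zero every week.

| Case | Measured | Overlooked |
|---|---|---|
| Biofilm | Dissolved stain | Retained stain |
| Brain | Kept frames | Dropped frames |
| Compost | Merged pairs | Failed pairs |

If the failed pairs are disproportionately Trichoderma, we will stop early and underestimate persistence.

That is a real risk, because its ITS2 reads can turn poor halfway through, and then fail filtering or merging even when it is the leading genus. Trimming each read beforehand recovers it. Put paired-end Trimmomatic with SLIDINGWINDOW:5:20 ahead of the filter for every time point, keep truncLen=0, and record merged pairs as a fraction of raw pairs. Adopt the stopping rule only once this pipeline detects Trichoderma in a mock community, and check the final negatives by culture.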